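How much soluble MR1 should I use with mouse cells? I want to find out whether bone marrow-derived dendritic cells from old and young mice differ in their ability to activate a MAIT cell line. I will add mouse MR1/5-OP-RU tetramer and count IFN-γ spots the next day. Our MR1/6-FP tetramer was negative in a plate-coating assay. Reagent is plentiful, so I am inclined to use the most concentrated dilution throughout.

Let a titration of both tetramers, with each group's dendritic cells, choose the dose. A negative coating assay only tells you about direct recognition. Presenting cells also take up the reagent and can put its ligand on their own MR1. With human monocyte-derived dendritic cells, 6-FP tetramer can activate at the highest concentrations despite being silent on a plate. Support comes from a single clone and may not carry over to mice, but an unnoticed control response could confuse your age comparison.

First, prepare identical dilution series of the two reagents, extending from well below 0.1 pM to your proposed maximum.

Second, and most importantly, check 6-FP at every dose against dendritic cells plus T cells without tetramer. Do this separately for each age group, and graph the control so that a late upturn is visible.

Third, adopt a concentration at which the agonist gives a convincing response short of saturation and the control stays at baseline in both groups.

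Fourth, fit spots = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h the slope. Compare the groups' half-maximal doses (EC50) by an extra sum-of-squares F-test. If 6-FP climbs without a plateau, give its onset instead.

Fifth, examine any climb with plate-bound tetramer, wells lacking dendritic cells, and anti-MR1 alongside its isotype control. Use multiple tetramer doses, since blocking may be invisible at saturation.

Sixth, if you also try monomer or free 5-OP-RU, count four ligands per tetramer, assuming every site is filled.

Finally, verify ligand transfer with MR1-knockout presenting cells. Expect loss of the agonist response, rescue by wild-type MR1, and no rescue by a mutant unable to present 5-OP-RU. This tells you how the agonist is delivered. Any 6-FP activity needs its own investigation before you attribute it to 6-FP itself.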